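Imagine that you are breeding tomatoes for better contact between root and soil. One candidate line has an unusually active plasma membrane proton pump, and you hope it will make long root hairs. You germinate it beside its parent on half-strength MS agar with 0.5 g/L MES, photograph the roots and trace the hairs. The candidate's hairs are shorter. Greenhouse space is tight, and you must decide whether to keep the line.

Before you discard it, ask where the protons went. They went into the agar, which holds only about 2.5 mM buffer. A strongly pumping root can overwhelm that, and hairs in acidic surroundings finish short. Your candidate could rank last on this plate and first on another. Tracing more hairs would never reveal that.

So sow both lines on two media. Keep your usual recipe for one, and raise MES to 10 mM in the other, which takes 1.95 grams of the anhydrous form per litre. Bring both to pH 5.7 with KOH, and consider matching potassium, since the stronger buffer takes more base.

Photograph everything at the same age. On each medium, subtract the parent's mean hair length from the candidate's, then test whether those differences differ, with plates as replicates. If strong buffer erases or flips the deficit, medium acidification is the likely cause.

Remember that 10 mM is a working value from limited Arabidopsis evidence. For tomato, check that the parent grows normally on it, and use a pH indicator to see whether the buffer holds.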